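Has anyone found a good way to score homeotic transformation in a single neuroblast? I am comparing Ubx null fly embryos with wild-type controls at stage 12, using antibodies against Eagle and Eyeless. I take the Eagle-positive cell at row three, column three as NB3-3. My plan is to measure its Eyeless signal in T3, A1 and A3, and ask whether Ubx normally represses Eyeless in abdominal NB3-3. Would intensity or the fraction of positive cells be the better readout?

Either readout would mislead you until you identify the cell by markers. Wild-type thoracic hemisegments contain five Eagle-positive neuroblasts, while abdominal ones contain four, including the NB6-4 glioblast. The additional cell, for now called NB3-4, sits at your chosen position, and NB3-3 is the next cell laterally. NB3-4 expresses Eyeless, which NB3-3 normally lacks, and it also appears in A1 when Ubx is missing. You could therefore conclude that NB3-3 has switched on Eyeless when A1 has actually gained a neighbouring cell.

I would repeat the staining as follows.

1. Combine Eagle, Msh, Engrailed and Eyeless, adding Deadpan if there is room, to exclude progeny. Msh matters most, because Eyeless cannot serve as both your identifier and your outcome. Runt will not separate the pair.
2. Stay at stage 12, after delamination has finished, since cell death lowers thoracic counts later.
3. Exclude NB6-4 and NB7-3, which are posterior and express Engrailed.
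4. Count what is left. In controls, expect three cells in T3 and two in A1 and A3. If T3 has only two, look through adjacent planes for an overlooked or merged nucleus.
5. Take the cell lacking Msh as NB3-3. Verify it with Ems antibody in both genotypes.
6. Assign the Msh-positive cell anterolateral to it as NB2-4, and any Msh-positive cell immediately medial to it as NB3-4.
7. Use wild-type abdomen as the negative control for that medial cell. Mutant A1 cannot serve this purpose, nor could most of the abdomen if you also removed abd-A.

Now report two things separately: the fraction of hemisegments containing NB3-4, and the Eyeless intensity in verified NB3-3.

The NB3-4 assignment is not yet widely confirmed, so use hand-scored control T3 to learn how often you can detect it. State its markers too, as the name means different things on different maps.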